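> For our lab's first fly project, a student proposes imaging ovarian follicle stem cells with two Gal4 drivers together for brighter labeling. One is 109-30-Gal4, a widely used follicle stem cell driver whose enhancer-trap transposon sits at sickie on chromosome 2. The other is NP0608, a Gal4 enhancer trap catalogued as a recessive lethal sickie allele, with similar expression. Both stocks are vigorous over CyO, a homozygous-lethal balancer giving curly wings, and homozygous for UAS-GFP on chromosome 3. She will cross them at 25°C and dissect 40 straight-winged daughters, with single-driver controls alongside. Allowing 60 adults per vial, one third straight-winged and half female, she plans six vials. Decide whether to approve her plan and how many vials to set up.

Six vials at 60 adults, one third straight-winged and half female, would yield 60 daughters, a comfortable margin over 40. That calculation assumes that flies carrying both drivers survive, since they are the only straight-winged class.

Reporter dosage is no obstacle, because every offspring inherits two copies of UAS-GFP. Curly wings score well at 25°C. Extra Gal4 can be toxic, but doubling a fairly restricted driver from vigorous stocks is unlikely to eliminate a whole class.

The shared insertion site is more serious. NP0608 is catalogued as a recessive lethal allele of sickie, and 109-30 places a transposon at the same gene. A straight-winged daughter would therefore have no undisturbed copy. Parental vigor offers no reassurance, since CyO supplies normal sickie. Moreover, a healthy homozygous insertion tends to displace its balancer over generations, so the persistence of CyO in the 109-30 stock suggests that this chromosome also does poorly when homozygous.

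Either chromosome could owe its lethality to an unrelated mutation, which is common in balanced stocks, and the two would then complement. Failure is therefore not certain. Still, two insertions at one gene, one catalogued as lethal and both kept balanced, make it the outcome to plan for. In that case each vial gives about 40 curly adults and no usable daughters, and no increase in vial number helps.

The potential gain is also modest, at roughly twice the Gal4 and possibly less than twice the fluorescence. Testing survival is cheap. Two vials should yield about 80 curly adults, accompanied by about 40 straight-winged ones if the combination is fully viable. Finding none or a handful would be decisive within about two weeks, with counting continued through late eclosion.

The six-vial plan should not be approved as written. Set up two vials as a complementation test, and meanwhile begin imaging 109-30 females from the existing stock, which already carry two reporter copies. Expand to six vials only if healthy straight-winged daughters appear near the expected frequency.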